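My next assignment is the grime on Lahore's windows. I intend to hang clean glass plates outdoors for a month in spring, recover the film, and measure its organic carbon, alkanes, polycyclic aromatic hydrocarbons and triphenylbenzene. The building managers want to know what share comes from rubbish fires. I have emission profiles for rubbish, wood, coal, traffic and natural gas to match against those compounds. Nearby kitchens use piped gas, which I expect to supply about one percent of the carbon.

I'm tempted to cross gas off, but its own share is a poor guide to its influence. This calculation is a chemical mass balance, in which all the source contributions are fitted together. In Kathmandu Valley winter air, removing a gas source worth a percent or two of organic carbon pushes the garbage estimate up by roughly half, even with the garbage tracer triphenylbenzene included. The fit statistics scarcely move.

Whether spring window film in Lahore behaves that way is an open question. If it does, my shortcut would substantially change the managers' number without showing up as a poor fit. Here is what I need to do.

First, I'll blank-correct the measurements, assign their uncertainties and choose markers that survive on exposed glass, since the fit assumes that source patterns are preserved.

Second, I'll write each marker amount as the sum, over sources, of source carbon multiplied by that source's marker-to-carbon ratio. I'll solve for source carbon by uncertainty-weighted least squares. Gas belongs in this base run because the kitchens burn it.

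Third, and most important, I'll remove gas and refit. The samples, markers, weights and remaining profiles must stay identical.

Fourth, I'll tabulate every source in both runs, along with unassigned carbon, and compare each change with the model's uncertainty. Neither similar fit statistics nor a smaller unassigned remainder will count as proof that the shorter list is right.

Fifth, I'll restore gas, swap in alternative rubbish and wood profiles one at a time, and record the range. That shows sensitivity without selecting the correct profile.

I won't borrow a correction factor from Kathmandu. If the changes on removing gas lie within the uncertainty, I'll report the base run with the profile range. If they exceed it, the managers will get both estimates as well as that range.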